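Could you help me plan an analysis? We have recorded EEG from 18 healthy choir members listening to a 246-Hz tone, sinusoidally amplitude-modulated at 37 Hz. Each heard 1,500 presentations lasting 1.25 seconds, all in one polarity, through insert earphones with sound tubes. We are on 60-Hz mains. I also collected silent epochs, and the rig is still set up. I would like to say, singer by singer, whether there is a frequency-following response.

The choice that matters most is where you look. Your stimulus has energy at 209, 246 and 283 Hz, which are the carrier and its two sidebands. It is tempting to examine 246 Hz alone, but a healthy singer may have a measurable response only at a sideband. That is still phase locking to the tone and should count. Here is my plan.

First, write down all three targets before viewing any spectra. You would discard one that fell on a mains harmonic, but yours avoid 180, 240 and 300 Hz. Handle the envelope response at 37 Hz on its own.

Second, average each singer's waveforms across trials. With one polarity there is nothing to subtract, and because 246 is not a multiple of 37, the targets do not overlap envelope harmonics. Take the Fourier transform of exactly one steady second, unpadded, so that every target completes whole cycles.

Third, calculate three ratios, each being target power over the mean power of the 20 nearest usable bins. Exclude mains harmonics and other response frequencies. In particular, replace the 240-Hz bin when estimating noise around the carrier.

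Fourth, declare a response in any singer with at least one ratio above 4.54. This comes from F(2, 40) at 0.05/3 and assumes locally flat noise.

Fifth, estimate the false-positive rate by feeding the entire procedure as many silent epochs as you used sound trials. While the rig is available, record with the tube clamped. Leakage contains all three frequencies, so a sideband peak is not automatically neural.

Finally, list the passing frequencies for each singer. If there are none, examine the noise floor and retained trial count before reporting "not detected," and draw no diagnosis from it.

In a group this small, the sidebands may add nobody. How often they matter is not well established, so invite back anyone who passes only there and see whether the pattern holds.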